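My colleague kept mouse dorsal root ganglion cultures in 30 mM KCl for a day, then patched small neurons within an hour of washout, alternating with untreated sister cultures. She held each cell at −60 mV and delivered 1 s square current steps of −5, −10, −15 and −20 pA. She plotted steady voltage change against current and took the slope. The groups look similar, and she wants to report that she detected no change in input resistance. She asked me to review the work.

Square steps can mislead when they are used to judge how readily a neuron fires after prolonged depolarization. Their sudden onset can trigger a spike before sodium channels inactivate, so a cell with less sodium current may look normal. That question calls for slow ramps and spike counts well above threshold.

Here, every step was negative. No spike was evoked, and the quantity being measured does not depend on a race between sodium channel opening and inactivation. Small square steps are the right tool, and she should finish in the ordinary way.

1. Apply the same criteria for seal quality, access resistance and baseline drift to both groups. A leaky seal lowers apparent input resistance, so this check matters most.
2. Confirm that the bridge was balanced, since uncompensated electrode resistance adds to the estimate.
3. For each sweep, subtract the mean voltage just before the step from the mean over its last 100 ms, checking that the trace has settled.
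4. Fit voltage change against current for each cell. A slope of 1 mV per pA equals 1 GΩ.
5. Inspect the fits for curvature and the traces for sag. If the larger steps recruit voltage-dependent currents, restrict the fit to the linear range, using one rule throughout.
6. Plot every cell, identify the animal it came from, and report the group difference with a confidence interval that accounts for cells sharing an animal. The interval shows how large a change could have gone undetected.

If these checks hold, her statement is sound as written: she detected no change in input resistance near −60 mV. She needs no additional stimulus protocol to support it.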